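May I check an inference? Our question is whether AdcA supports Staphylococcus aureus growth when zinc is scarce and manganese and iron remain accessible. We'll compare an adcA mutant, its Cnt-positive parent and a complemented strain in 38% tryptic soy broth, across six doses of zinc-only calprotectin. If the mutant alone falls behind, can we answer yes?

Whenever a protein has had a binding site removed, I ask what it now leaves in solution, since that can change a cell's needs. Your variant leaves manganese and ferrous iron, which probably make zinc uptake through Cnt less effective. An adcA mutant can therefore suffer more than it would under native calprotectin.

This becomes an error when the result is taken to describe the native protein, which withholds those metals too. Your question specifies that they remain accessible, so the variant provides just the conditions you want, and any effect they have on Cnt belongs in the answer.

Yes, that outcome would support your conclusion, with complementation tying the defect to adcA. Run the series as planned. Calculate R as blank-corrected density with protein over density without, and report 1 − R(mutant)/R(parent) at each dose.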